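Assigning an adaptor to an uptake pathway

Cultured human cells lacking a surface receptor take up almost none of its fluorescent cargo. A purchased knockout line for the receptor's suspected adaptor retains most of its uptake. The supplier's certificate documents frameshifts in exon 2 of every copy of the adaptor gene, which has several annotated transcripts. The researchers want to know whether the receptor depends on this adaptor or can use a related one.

A sequenced frameshift does not establish that the protein is gone. Transcripts that bypass exon 2 may supply enough adaptor to sustain uptake, imitating redundancy. Before targeting a relative, blot parental and edited cells with antibodies covering all isoforms. If protein or doubt remains, delete the coding region and confirm the loss. Then measure uptake in this clone, the purchased line, receptor-null cells and parental cells together. Pursue a second adaptor only if the verified null still takes up more cargo than cells without the receptor.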